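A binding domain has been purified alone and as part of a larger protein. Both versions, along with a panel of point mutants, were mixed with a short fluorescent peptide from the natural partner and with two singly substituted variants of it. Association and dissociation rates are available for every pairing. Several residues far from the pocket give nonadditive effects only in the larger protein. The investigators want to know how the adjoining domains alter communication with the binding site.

Each rate comes from the formation or breakup of an entire complex, comprising protein, peptide and dye. So does Kd = koff/kon, provided both rates belong to the same conformation. Match the phases of any biphasic traces and report which you used.

Binding free energy is RT ln Kd. Relative to the wild-type pair (w), a protein mutation (p) costs RT ln(Kp/Kw), a ligand mutation (l) costs RT ln(Kl/Kw), and both together cost RT ln(Kpl/Kw). Adding the first two and subtracting the third gives the coupling:

C = RT ln[(Kp × Kl)/(Kw × Kpl)].

State that negative means more than additive weakening, since conventions differ.

Anything contributing equally to all four complexes cancels, but flanking residues and dye need not contribute equally. C therefore depends on the ligand, and so can D = C(multidomain) − C(isolated). A strong distal coupling can vanish on extending the peptide, leaving the maps more alike.

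Similar affinity cannot exclude this, because it checks only one of four constants. Recurrence at a second peptide position cannot either, because both cycles share the same truncation and dye. You must vary length before crediting the neighbors:

1. Extend the peptide with native sequence and repeat the same mutations in both constructs. Cover at least the cycles you will interpret and some near zero.
2. Check the phases again, then calculate C and D for each length.
3. Replicate several complete cycles and add independent errors in quadrature. With 0.1 kcal/mol uncertainty per coupling, differences below about 0.2–0.3 kcal/mol are unconvincing.
4. Take a persistent D as support for a neighbor effect across these ligands. Report a vanishing D as specific to the short complex.

Extension also moves a terminal dye, so separating the causes requires relocating it or measuring both unlabeled lengths by competition. Neither map is automatically the true one. Evidence for length dependence is narrow, and your own comparison must establish its size and direction.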